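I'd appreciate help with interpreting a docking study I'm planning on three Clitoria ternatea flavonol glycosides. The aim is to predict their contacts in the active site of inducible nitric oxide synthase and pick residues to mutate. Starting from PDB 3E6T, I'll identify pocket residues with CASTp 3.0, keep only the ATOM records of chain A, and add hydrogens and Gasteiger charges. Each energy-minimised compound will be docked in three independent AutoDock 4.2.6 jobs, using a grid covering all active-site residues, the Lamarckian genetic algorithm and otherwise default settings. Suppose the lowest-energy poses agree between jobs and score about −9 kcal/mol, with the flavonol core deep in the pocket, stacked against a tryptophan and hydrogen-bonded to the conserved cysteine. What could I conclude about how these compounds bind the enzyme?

At face value, reproducible poses near −9 kcal/mol suggest that the flavonol core binds deep in the active site, making the tryptophan and cysteine attractive residues to mutate.

The difficulty is the receptor preparation. Keeping only ATOM records removes the heme and tetrahydrobiopterin, which are stored as HETATM records. Heme forms the floor of the substrate pocket. The conserved cysteine supplies its axial thiolate ligand from the side opposite the substrate, and a conserved tryptophan stacks against the porphyrin on that same side. A flat flavonol core touching both is very probably sitting in the hole left by the heme. Agreement between jobs only shows that the search repeatedly finds that cavity, and the score describes a site that is already occupied in the working enzyme.

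Mutagenesis could compound the error, because changing either residue can disrupt heme binding or catalysis whether or not your compounds touch it.

Overlay the poses on the original structure to check for heme clashes. Then rebuild the receptor with heme, suitable iron parameters and tetrahydrobiopterin, using the dimer because the partner subunit contributes to the pterin site. Remove the crystallographic inhibitor and confirm that redocking recovers its pose, within roughly 2 Å, before docking the glycosides again.

As planned, the study would support no conclusion about how these compounds bind the functional enzyme, so choose mutations only after redocking with the cofactors present.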